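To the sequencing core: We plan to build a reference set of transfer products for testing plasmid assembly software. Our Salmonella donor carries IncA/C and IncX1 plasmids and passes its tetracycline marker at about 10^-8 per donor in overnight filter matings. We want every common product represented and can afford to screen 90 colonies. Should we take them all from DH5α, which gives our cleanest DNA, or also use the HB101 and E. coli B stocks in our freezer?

Reply: You would be building a catalogue from the survivors of a very rare event. Selection that severe can pick out DNA that had to rearrange before it could travel, and the host receiving it can influence which versions turn up. Nobody knows why, and experience differs between laboratories, so it needs testing with your donor.

Your marker might arrive on a fusion of the two plasmids, or transposed onto IncX1. If DH5α yielded just one kind, we would sequence it beautifully many times over, and your software would never meet the other.

Please use all three strains, because the recipient can decide which products you recover, even among recA⁻ E. coli. Make sure each is counterselectable, then split each of four independent donor cultures among them. Type 30 colonies per recipient, spread across matings, for the marker and every replicon, and compare the three tallies. Send us representatives of each class, along with the donor, for long reads.

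Before annotating the set, transform each product into one plasmid-free host and mate it out again, into both a common recipient and its original one. A large rise in frequency would support labelling that entry as a rare rearrangement that conjugates efficiently once formed.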